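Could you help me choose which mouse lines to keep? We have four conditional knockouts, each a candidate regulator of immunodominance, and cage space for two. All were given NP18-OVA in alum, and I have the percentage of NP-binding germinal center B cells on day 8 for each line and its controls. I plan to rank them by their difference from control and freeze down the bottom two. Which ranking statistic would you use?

Postpone the ranking, because it could discard your best line. NP18-OVA nearly excludes OVA-specific competitors, leaving little room for stronger dominance to show.

First, test lighter conjugates, around NP3 and NP9, in wild-type mice. Keep one where OVA leads and one where NP leads, with both populations readily detectable. Next, immunize each line and its controls with each conjugate, and stain day 8 germinal centers for both specificities. Calculate each mouse's ratio of normally dominant to subdominant cells. Prioritize lines in which that ratio moves the same way whichever specificity leads.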